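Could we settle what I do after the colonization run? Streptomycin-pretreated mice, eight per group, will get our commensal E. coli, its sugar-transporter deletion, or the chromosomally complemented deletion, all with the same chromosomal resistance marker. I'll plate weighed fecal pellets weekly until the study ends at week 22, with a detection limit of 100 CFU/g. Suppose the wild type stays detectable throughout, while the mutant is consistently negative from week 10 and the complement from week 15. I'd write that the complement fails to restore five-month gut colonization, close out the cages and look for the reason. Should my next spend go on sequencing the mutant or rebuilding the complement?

Both purchases assume that the negative mice have lost the strain, so let me work through that first. The shared chromosomal marker makes plasmid loss irrelevant, and weighing pellets takes care of sample size. Weeks of consecutive negatives also make an unlucky pellet unlikely. Resistant residents could masquerade as persistent wild type, but familiar colony appearance and high counts carried through from inoculation would make that a smaller worry.

What repeated plating cannot exclude is a population that stays in the gut while shedding fewer than 100 CFU/g. As the microbiota recovers from streptomycin, E. coli numbers commonly fall, and a small population could remain in the cecum or mucus without appearing on your plates. Weeks 10 and 15 would then mark when each strain crossed your detection limit. The mutant, the complement or both might still be there at week 22, and a wild type hovering just above the limit might differ little from them.

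Would either purchase resolve that? Sequencing could reveal a secondary mutation, and rebuilding could correct poor expression, but neither tells you whether there is a colonization failure to explain. The complement's extra five weeks already suggest partial rescue, although shared cages would weaken that comparison because mice reseed one another. Closing the cages without sampling the gut would destroy the evidence you need.

I would spend on neither yet. At week 22, culture cecal contents and washed cecal and colonic tissue from all three groups, using both direct plating and selective enrichment, and confirm the recovered strains by PCR. Hidden carriage is a real possibility, though I cannot say it is the likelier outcome. For now, write that the complement prolonged detectable shedding without matching the wild type. If its tissues are negative too while wild-type tissues are positive, your colonization claim is supported, and sequencing becomes the sensible next expense before any rebuild.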